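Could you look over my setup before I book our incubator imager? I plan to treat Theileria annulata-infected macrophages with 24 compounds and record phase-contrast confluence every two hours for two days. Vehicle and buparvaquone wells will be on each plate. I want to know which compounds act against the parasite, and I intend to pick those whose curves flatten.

Add a stained endpoint for all 24 compounds, whatever their curves look like. Confluence follows the macrophages, and these can multiply normally for days while a compound cuts their parasite load about as much as buparvaquone does. Your imager would draw the same curve for that compound as for vehicle.

Dose at 10 µM for 48 hours, with buparvaquone at 50 ng/mL. Fix the cells, stain DNA with DAPI and parasite nuclei with anti-H3K18me1, and take 30 fluorescence fields per condition. Count host cells and parasite nuclei, then compare parasite nuclei per cell with the vehicle value.

Keep a compound that lowers the count with both stains and leaves host numbers intact, although the images cannot tell you whether the remaining parasites are alive. Where host numbers drop too, check toxicity in uninfected cells. An unchanged count means no reduction at this dose and time, provided buparvaquone lowered it. If buparvaquone did not, repeat the plate.

Save the curves as your record of host growth, and pick your hits from the parasite counts.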